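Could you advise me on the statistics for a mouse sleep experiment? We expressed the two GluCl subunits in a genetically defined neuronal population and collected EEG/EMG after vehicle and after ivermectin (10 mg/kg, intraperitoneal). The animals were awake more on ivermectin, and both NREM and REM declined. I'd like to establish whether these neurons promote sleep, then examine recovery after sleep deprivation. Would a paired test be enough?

A quick paired test would credit your neurons with whatever ivermectin does by itself, and at 10 mg/kg that can include your entire pattern. Report the resemblance and leave the cells' role open.

First, make a control group using the same operation but only the β subunit, which is nonfunctional alone. Giving them 10 mg/kg will show whether your original effect exceeds the drug's.

Most importantly, find a cleaner dose. Expect little latitude: 5 mg/kg can silence cells without noticeably disturbing control sleep, whereas 2.5 mg/kg may achieve nothing. These figures are provisional, so record controls for 24 hours before and at least 48 hours after dosing. Require unchanged sleep states, with confidence limits excluding your effect of interest. Confirm silencing in two-subunit mice by second-day c-Fos with a cell-type marker.

Then give everyone vehicle followed by ivermectin, matching circadian time. Examine each light and dark period over four days, since effects may emerge late. Subtract the control group's drug-minus-vehicle difference from the experimental group's, and test group × treatment.

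Include dosed controls again during deprivation, because sparing ordinary sleep does not guarantee normal recovery sleep.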